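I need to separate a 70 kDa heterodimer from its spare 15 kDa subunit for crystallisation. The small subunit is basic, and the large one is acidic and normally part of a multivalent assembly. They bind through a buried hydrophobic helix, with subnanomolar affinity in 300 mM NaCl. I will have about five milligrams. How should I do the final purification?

Any method I choose must leave a noncovalent contact intact, and separations tend to peel off loosely bound components. The opposite charges give me pause. Where they supply the attraction, salt and dilution can break a complex on a sizing column, sometimes at only 10 mM NaCl.

That requires a weak interface that ions can screen. Mine is hydrophobic, and it holds tightly at twice the usual salt concentration. The overall charges are incidental, and even after dilution my protein will be far above its dissociation constant.

Ordinary gel filtration will do. I'll run in 20 mM HEPES with 150 mM NaCl, check the fractions on a gel, and pool the early peak containing both subunits.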